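When does a stripped-down assay reject a real partner?

A mutant of the gene activator EWS/FLI can seem almost dead on an isolated DNA repeat, yet work fully on the natural promoter containing that repeat. Neighbouring factors possibly make up for its weakness.

Likewise, purified trimers of the synaptic protein gephyrin form no lasting complex with a shortened version of their partner collybistin in plain buffer. Brain lipids allow assembly, probably by favouring a contact between gephyrin molecules.

In both, the verdict depends on the setting as well as the partners.

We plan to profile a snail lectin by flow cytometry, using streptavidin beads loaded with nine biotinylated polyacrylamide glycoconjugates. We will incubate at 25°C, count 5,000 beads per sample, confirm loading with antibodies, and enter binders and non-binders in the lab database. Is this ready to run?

Each bead offers its sugar in one reduced setting, as the lone repeat and plain buffer do, so true ligands could be entered as non-binders. On plates, a glycan can bind on one carrier and fail on another despite verified coating, possibly because it is out of reach. For beads this is only a suspicion, and there is no known missing ingredient to add back. Extend the plan to check it.

1. Prepare beads with both polyacrylamide and albumin conjugates of each glycan, plus each glycan-free carrier.
2. Titrate the lectin at 4°C and 25°C, subtracting the matching carrier's signal.
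3. Check the pattern on glycosyltransferase-transfected cells against empty-vector controls.
4. Record any reproducible, specific binding with its carrier and temperature.
5. Enter a negative only if both carriers fail at both temperatures, controls work and the cells don't disagree.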